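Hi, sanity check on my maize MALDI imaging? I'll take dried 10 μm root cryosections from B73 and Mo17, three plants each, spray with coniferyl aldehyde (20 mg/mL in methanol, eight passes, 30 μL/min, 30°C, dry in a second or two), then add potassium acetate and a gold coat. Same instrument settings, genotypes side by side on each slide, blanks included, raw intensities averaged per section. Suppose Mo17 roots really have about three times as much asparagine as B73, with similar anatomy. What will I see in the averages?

Coniferyl aldehyde forms a Schiff base with the amino group of asparagine, and the potassium adduct should appear near m/z 331.07. The comparison depends on that signal staying proportional to the asparagine in each section.

A spray that dries within seconds may well tag only part of the pool. However, with reagent in excess, the fraction tagged depends on wetting, time and temperature, and hardly at all on the amount of asparagine. The solution is about 110 mM, and eight passes at typical sprayer speeds and spacing would deposit very roughly several hundred nanomoles per square centimetre. A 10 μm section represents about 1 μL of tissue per square centimetre, so even 10 to 50 mM total free amino acids would supply only 10 to 50 nanomoles. Depletion is therefore unlikely. To erase the difference, tagging would have to be three times less efficient in Mo17, which is implausible for similar sections sprayed side by side.

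Raw intensities are also sensitive to ion suppression and uneven coating. Here, both samples are the same organ with similar anatomy, the added potassium evens out differences in native salt, and both share the same reagent and gold layers. Averaging over each section smooths local variation and removes the effect of section size. The remaining bias is likely to be tens of percent at most, as a rough estimate, which is well short of threefold.

The averages should show derivatised asparagine clearly higher in Mo17, at roughly three times the B73 signal, with some scatter between plants. Any background under the peak would pull the ratio down somewhat, and the blanks will indicate how much comes from the reagents. The result is a fair relative comparison of asparagine between genotypes, although it gives neither absolute concentrations nor a ranking of different amino acids.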